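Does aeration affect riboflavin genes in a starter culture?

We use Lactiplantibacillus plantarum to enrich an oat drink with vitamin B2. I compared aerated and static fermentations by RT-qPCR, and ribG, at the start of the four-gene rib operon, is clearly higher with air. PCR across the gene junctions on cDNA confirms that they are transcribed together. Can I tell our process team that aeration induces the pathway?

So far, you can tell them that ribG RNA rises. Junction PCR shows that some transcripts span neighboring genes, but internal promoters, early termination or uneven decay could still leave the others flat or falling. How commonly that happens is unclear, so run a separate assay inside each of the four genes across the fermentation, measuring riboflavin per cell too. Calculate each log2 fold change as static ΔCq minus aerated ΔCq, where ΔCq is target minus mean reference Cq. Call the pathway induced only if all four agree. Otherwise, report them individually.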